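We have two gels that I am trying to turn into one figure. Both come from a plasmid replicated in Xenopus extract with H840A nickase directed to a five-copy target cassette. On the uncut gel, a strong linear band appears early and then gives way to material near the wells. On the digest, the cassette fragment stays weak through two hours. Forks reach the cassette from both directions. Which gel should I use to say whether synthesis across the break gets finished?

The digest measures completion, but your cassette may be preventing it. Clustered Cas9 targets can suppress synthesis across the region even while broken molecules become large products. Neither gel therefore settles what the extract can do.

Make a one-copy version and run it beside your cassette. Don't compromise on three copies or wider spacing, as those are untested, and obstruction by bound Cas9 is only the likely explanation.

Introduce nickase ten minutes before licensing ends, with dead Cas9 in parallel. Allow roughly six repeats, since single-site results scatter widely. Calculate collapse from early linear and circular monomers as f = 2L/(L + C). After two hours, purify with phenol–chloroform, digest, and normalize the target fragment to a control fragment and the dead-Cas9 sample. Only signal above 1 − f/2, after accounting for replication efficiency, indicates repair.

If one copy beats its baseline and five do not, the cassette was responsible. If neither does, use purified Nb.BsmI-nicked circles, with flanking Tet repressor preventing resealing, as your positive control.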